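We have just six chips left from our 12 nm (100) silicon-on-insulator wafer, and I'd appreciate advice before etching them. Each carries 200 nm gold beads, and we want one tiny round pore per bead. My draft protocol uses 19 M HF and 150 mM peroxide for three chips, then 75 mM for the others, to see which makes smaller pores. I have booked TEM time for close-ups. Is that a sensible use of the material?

Both concentrations are too high for dependable round pores, so spend your first chip at 20 mM. Around 150 mM, beads tend to plow laterally through ultrathin silicon, although the same bath would satisfy the bulk rule for straight etching. The resulting slits are under 10 nm wide but may extend for micrometers. Even 40–80 mM is unreliable.

1. Freshly mix 800 µL water, 1,600 µL 49% HF and 5 µL 30% peroxide. Observe every HF precaution, because small skin exposures can be deadly.
2. Mask any backside oxide and apply 10–20 µL for about a minute.
3. Before taking close-ups, look for slits in SEM views spanning several micrometers. Check by differential interference contrast that the oxide undercuts are circles, normally 200–300 nm across.
4. If there are slits, try the second chip at 10 mM with identical HF.
5. Once the openings are round, etch the rest and use your TEM session. Expect diameters of 4–5 nm.

That first check matters because the peroxide evidence is qualitative and comes from 18 nm films.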